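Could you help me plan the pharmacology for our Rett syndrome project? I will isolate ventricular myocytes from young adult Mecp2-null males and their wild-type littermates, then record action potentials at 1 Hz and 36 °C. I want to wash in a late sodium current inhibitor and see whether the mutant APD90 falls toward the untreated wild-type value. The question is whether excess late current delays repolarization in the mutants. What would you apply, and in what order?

Most people would start with 30 µM ranolazine, reasoning that less inward current means earlier repolarization and that its block of the potassium current IKr hardly matters in adult mice. In your cells, however, that treatment lengthens APD90 in both genotypes, even though it does inhibit late current. Dismissing IKr leaves other targets open. Effects on other currents may outweigh the late current block, although that explanation has not been tested.

Here is what I would do.

1. Build the experiment around 10 µM eleclazine (GS-6615). It is more selective, and it shortens APD90 at your pacing rate and temperature. This choice matters most, because it changes the direction of your result.

2. Set up four groups, giving each genotype either drug or vehicle. Untreated littermates are not enough, because eleclazine shortens normal action potentials too. A treated mutant could land on the untreated wild-type value without anything specific to the disease having been corrected.

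3. Record a stable baseline in every cell, wash in the assigned solution, and measure again once the response settles. Keep the vehicle recordings on the same schedule to capture drift.

4. Calculate 100 × (APD90 during exposure − baseline APD90) / baseline APD90 for each cell. Compare drug with vehicle within each genotype, and then compare those effects between genotypes. The percentage falls can be similar, so shortening in the mutants does not establish an oversized current.

5. Repeat with a chemically unrelated selective late current blocker. One compound cannot tell you which target produced the response, so require shortening with both before writing that late current contributes to APD90.

Whether the mutants have more late current is a separate question, which you should answer by comparing the genotypes in sodium-selective voltage clamp. Ranolazine is fine for that job. For the action potentials, order eleclazine.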